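Can a lump's shape tell you what it is made of? Septin proteins purified from bacteria can display regular beads that resemble protein domains but are probably leftover lipid. Deciding takes a chemical test. Generally, objects named from form alone may include unrelated material.

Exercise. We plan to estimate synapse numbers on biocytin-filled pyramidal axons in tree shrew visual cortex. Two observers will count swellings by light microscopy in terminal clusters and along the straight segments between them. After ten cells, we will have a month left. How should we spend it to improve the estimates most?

Solution. The swellings, like the septin beads, are named without testing their contents, and replication cannot remove impostors present in every sample. Here the likely impostor is a bulge holding mitochondria without vesicles. More cells could simply make an overestimate more precise.

On superficial pyramidal axons in cat primary visual cortex, such bulges account for nearly half of linking swellings, so counts are multiplied by 0.55 on links and 1 in clusters. Tree shrews may differ, so spend the month calibrating. Sample all counted sizes from both compartments in several cells, and search each swelling for vesicles and a postsynaptic density by serial electron microscopy. Keep the negatives in the denominator, and convert each compartment separately.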